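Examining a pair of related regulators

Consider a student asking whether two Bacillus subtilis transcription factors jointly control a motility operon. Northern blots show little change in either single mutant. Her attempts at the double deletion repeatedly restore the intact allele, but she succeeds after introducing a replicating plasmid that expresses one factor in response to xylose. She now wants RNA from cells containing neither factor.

Such histories arise because counterselection favors frequent recombination products and faster growers, so even viable mutants can be missed. Since omitting xylose may leave some expression, she should first attempt plasmid curing by growth without antibiotic or inducer. She should verify loss by PCR, then sequence the parental, plasmid-bearing and cured strains. Any unexpectedly mutated gene must be restored to test growth, and separately disrupted in the parent to test the transcript. Her blot should compare plasmid-free strains grown without additives. Viability varies between mutants, and depletion remains the fallback when healthy cells require the plasmid or a suppressor.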